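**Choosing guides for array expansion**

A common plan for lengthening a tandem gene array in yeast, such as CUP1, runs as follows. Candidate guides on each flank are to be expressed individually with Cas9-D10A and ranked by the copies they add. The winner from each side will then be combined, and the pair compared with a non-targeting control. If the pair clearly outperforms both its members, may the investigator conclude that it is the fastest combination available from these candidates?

Every guide in this plan is ranked alone, and only one pair is ever measured. The plan can show that this pair works, but cannot show that it is the fastest.

At native CUP1, two strong guides can outperform either member while adding less than their summed rates. A strong guide with a moderate partner can expand the array two to three times as fast as they do. Even an almost inactive guide can roughly double a strong partner's effect. Such advantages belong to whole pairs, since partners differ in sequence and position as well as strength, and they do not carry over to every array.

A sound design combines the best guide with the strongest opposite-flank guide and, in parallel, with one or two weaker ones. All pairs, each single guide and a non-targeting control are tested in the finished strain. Triplicate cultures are induced for three days, and the copies gained by qPCR are divided by the generations elapsed. The investigator adopts the pair with the highest absolute rate, retaining the original winners if they match or beat the alternatives.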